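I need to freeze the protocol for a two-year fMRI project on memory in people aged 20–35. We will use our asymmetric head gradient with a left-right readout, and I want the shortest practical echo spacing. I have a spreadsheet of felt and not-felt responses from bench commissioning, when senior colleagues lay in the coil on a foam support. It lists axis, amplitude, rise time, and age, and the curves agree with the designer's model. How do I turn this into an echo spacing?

Your echo spacing depends on the least transferable curve in that spreadsheet. The left-right axis tends to stimulate the nose and forehead, and its threshold can drop by a third or more in the scanner. Neither the model nor agreement on other axes rules this out. A head resting just a centimeter too far out can gain about 20 mT/m, and older people have higher thresholds, particularly on this axis. The first two steps matter most.

1. Book scanner sessions for the readout axis with 20–30 people aged 20–35. Until then, do not count on a 20% reduction being enough.
2. Position everyone in the project's RF coil at the deepest insertion you will use. Measure from glabella to isocenter on localizer images.
3. At several rise times, increase amplitude until something is felt, refine in small increments, and note the site. Do this again 2 and 4 cm footward.
4. Fit logit(P) = β0 + β1τ + β2G + Σ(aₖ + bₖτ)φₖ. P is the chance of sensation, τ and G are zero-to-peak rise time and amplitude, and φₖ are mean-centered age and offset. Keep anyone who never felt anything, since dropping them biases thresholds downward.
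5. Evaluate G50 = −[β0 + β1τ + Σ(aₖ + bₖτ)φₖ]/β2 for age 20 at full insertion. Half would feel that amplitude. For a smaller fraction p, add logit(p)/β2.
6. Compare with the bench at matched age and position before merging data. Divide any leftover gap by your position slope to see whether plausible misplacement explains it.
7. Choose the shortest echo spacing whose ramps and amplitude stay within your new curve and the scanner's safety limits.

If that is too slow, deliberate footward placement can help, although distortion and resolution loss become limiting past about 2 cm. My figures reflect one coil, with the roles of age, position, and anatomy unsettled, so rely on the slope you measure.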